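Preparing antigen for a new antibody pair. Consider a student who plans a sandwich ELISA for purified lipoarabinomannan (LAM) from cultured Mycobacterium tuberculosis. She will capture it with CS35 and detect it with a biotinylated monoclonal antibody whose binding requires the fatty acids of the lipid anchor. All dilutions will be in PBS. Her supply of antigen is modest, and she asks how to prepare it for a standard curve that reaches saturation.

Antigen preparation must suit both antibodies. When CS35 is paired with A194-01, leaving purified LAM native is costly, because deacylation in 0.25 N NaOH allows saturation with roughly an eighth to a tenth as much. Seeing CS35 in a protocol may therefore bring base treatment to mind.

Here the detector settles the matter. It needs the anchor's fatty acids, and base strips them off. However well the treated molecules were captured, they would have lost the feature that produces the signal. The same reasoning applies to any antibody whose epitope includes an ester.

The ordinary procedure is the correct one. The student coats wells with CS35 at 10 µg/mL in PBS overnight at 4 °C and blocks with 1% BSA for an hour. She adds serial dilutions of LAM, followed by her detector, streptavidin-HRP and TMB, with washes in between. A small pilot titration of antigen and detector will locate the working range economically. She should keep the whole stock native and build her curve from it.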